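A histologist would naturally assume that an implant which survives embedding and slicing will also survive staining. Sections of polyurea-crosslinked silica aerogel, a rigid porous solid, often slip off common adhesive slides at that stage, possibly because they barely touch the coating. The empty space can be misread as an implant that the body absorbed.

Surviving preparation, then, says little about whether a specimen will hold in the next bath.

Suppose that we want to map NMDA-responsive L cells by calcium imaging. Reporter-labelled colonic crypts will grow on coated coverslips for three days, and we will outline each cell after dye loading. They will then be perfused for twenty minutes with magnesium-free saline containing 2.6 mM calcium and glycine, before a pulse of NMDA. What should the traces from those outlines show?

The outlines are drawn before the specimen meets a new, moving liquid. Anything that loosens afterwards leaves the instrument recording a different patch of surface. The crypts stand where the aerogel did, and the perfusate replaces the stain. Expect that some traces may jump or fade as cells move. Vacated outlines would be scored as non-responders, understating the responsive fraction.

Established crypts can detach rapidly without magnesium even when calcium is supplied, probably because integrin binding weakens. The evidence is sparse, and no safe minimum is known. Whereas aerogel calls for an albumin-coated slide, crypts call for a change of buffer.

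1. Keep 1.2 mM magnesium in washes and perfusate by default.
2. Perfuse spare coverslips for the full duration at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards.
3. Adopt a reduction only if attachment and cell health match those at 1.2 mM.
4. Treat silent cells cautiously, since the remaining magnesium still blocks many channels.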